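Dear student,

Anyone measuring DNA repair in yeast would expect an uncut control plasmid, which needs no repair, to work in every strain. But one carrying telomere repeats can fail in a helicase mutant, probably because the repeats hinder its upkeep. Dividing by its depleted colony count exaggerates repair.

Urine chemists similarly divide by osmolality to correct for dilution. When volunteers drink, osmolality falls, and signals that don't dilute appear to surge. Each time, the apparent finding originates in the standard of comparison.

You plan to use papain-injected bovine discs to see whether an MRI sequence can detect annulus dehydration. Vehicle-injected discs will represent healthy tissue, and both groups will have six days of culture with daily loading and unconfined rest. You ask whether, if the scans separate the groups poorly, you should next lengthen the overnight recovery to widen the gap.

Your "healthy" discs are as open to change as that colony count or osmolality. Their outer annulus can become wetter than fresh tissue while papain discs remain near normal. By chasing a wider gap, you could validate a scan for dehydration using only swollen and normal specimens. The evidence from different labs is mixed, so test this next.

The yeast worker can swap controls, but you need to keep yours and add another. Randomize discs from each animal to day 0, vehicle and papain. Scan and sample day 0 discs at dissection, and measure outer annulus water in all groups by weighing before and after lyophilization. Use the papain discs as dehydrated specimens only if they fall below day 0.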